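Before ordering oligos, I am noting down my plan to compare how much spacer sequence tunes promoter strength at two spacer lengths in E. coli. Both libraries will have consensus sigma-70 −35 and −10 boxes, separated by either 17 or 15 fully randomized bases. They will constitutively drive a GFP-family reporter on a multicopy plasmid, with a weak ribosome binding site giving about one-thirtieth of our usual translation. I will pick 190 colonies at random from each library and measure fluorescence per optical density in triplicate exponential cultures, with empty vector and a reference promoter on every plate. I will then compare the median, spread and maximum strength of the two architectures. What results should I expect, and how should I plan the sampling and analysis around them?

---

The natural expectation is that 17 bases gives strong promoters bunched near a ceiling, while 15 gives weaker ones that depend more on sequence. But reading that from colonies assumes that the colonies fairly represent the oligos you ordered. Picking at random only samples what grew, so let's suppose that the strongest promoters don't survive intact.

Could that happen with your weak ribosome binding site? It should remove most of the cost of making GFP, so I would drop protein burden as the main worry. It does nothing to reduce initiation, though. Consensus boxes at optimal spacing on a multicopy plasmid can drive enough transcription to burden cells or run through into the replication region. Limited experimental evidence suggests that very strong promoters can be hard to clone without good termination. Meanwhile, oligo synthesis supplies deletions and damaged boxes, which would escape that cost and become overrepresented.

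That selection would fall mainly on the 17-base library. Its median would drop, its maximum would be clipped, and broken promoters would widen its spread, imitating the very tuning you want to measure. Triplicates would reproduce the error, and neither plate control would expose it.

Could dim clones instead be real? Tight consensus binding can slow promoter escape, so some might be, but those would have intact sequences. Fluorescence alone cannot separate these accounts. I think appreciable selection is more likely than not, although a well-insulated backbone could spare you.

So I expect a mostly intact, generally weaker 15-base library, and a 17-base library with fewer colonies, more mutants and possibly a misleadingly low median. Before the full screen, transform both side by side and sequence about 24 colonies from each, including small ones. If defects concentrate in the 17-base set, rebuild both in a low-copy, well-terminated vector. Then sequence the promoter from every culture you measure, and compare only intact clones, reporting the fraction excluded. If that fraction stays lopsided, your statistics describe the promoters that cells tolerate, and the brightest 17-base clone gives only a lower bound on that architecture's maximum.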